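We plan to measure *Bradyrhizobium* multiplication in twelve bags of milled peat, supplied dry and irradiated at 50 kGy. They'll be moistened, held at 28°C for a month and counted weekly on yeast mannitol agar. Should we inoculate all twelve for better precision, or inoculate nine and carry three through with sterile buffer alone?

Your first option takes a treatment's nominal effect as its delivered effect. Suppression is often partial, and what remains gets misread. Software set to erase variation from a speaker's vowel feedback can leave much of it in the headphones, which you discover by measuring the output.

Your dose is the setting, and the incubated peat is the output. Surviving residents could multiply and make a poor carrier look good. Dried soil can retain *Deinococcus* after comparable irradiation. For your peat, that is only a suspicion.

Choose nine and three, because the dose alone cannot establish whose colonies you're counting. Plate the buffer-only bags every week, incubating their plates as long as the others and for at least seven days. Attribute the totals to *Bradyrhizobium* if those stay blank and strain-specific PCR confirms the colony types.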